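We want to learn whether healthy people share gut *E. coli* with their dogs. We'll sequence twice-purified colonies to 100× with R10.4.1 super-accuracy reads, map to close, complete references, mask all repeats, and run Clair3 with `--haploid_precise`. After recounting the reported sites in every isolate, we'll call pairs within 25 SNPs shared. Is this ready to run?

Mixed cultures would be most people's concern, but your two rounds of purification address that.

I'm more interested in the fixed conditions a difference must meet to be recorded. Real events that lack the expected signature go uncounted. When fishing trips are split only at positions transmitted from port, a silent transmitter erases a stop, and two trips become one.

Your isolates can merge too. Clair3 labels some sound SNPs heterozygous, for reasons unknown, and your option deletes them. Sites lost from all carriers never reach the recount, and the mask hides others, so you could overstate sharing.

Before running, add PACU on the same alignments and recount the pooled sites from both callers, entering N wherever the strands lack a clear, shared majority. Restore heterozygous calls only with support from PACU and the counts, because accepting them all worsens accuracy. Unmask repeats with unique mapping and normal depth. Validate against some Illumina data, and check pairs near 25 using polished assemblies.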